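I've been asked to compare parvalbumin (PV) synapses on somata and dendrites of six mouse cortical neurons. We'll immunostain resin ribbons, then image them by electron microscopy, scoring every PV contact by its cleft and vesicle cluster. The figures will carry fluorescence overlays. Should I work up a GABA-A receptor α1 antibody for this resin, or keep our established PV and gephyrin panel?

One marker across two unlike compartments makes me pause. If admission to a dataset depends on a trait that some true members lack, the group with more exceptions gets shortchanged. Requiring gephyrin does that to somata, where it's undetectable at two to three times as large a share of PV synapses as on dendrites.

But that needs the stain to decide what gets counted. Here every contact is judged on ultrastructure, so a synapse without gephyrin enters the tally just like one with it. An α1 stain would cost time and change none of my calls. I'll keep the established panel and count from the micrographs.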